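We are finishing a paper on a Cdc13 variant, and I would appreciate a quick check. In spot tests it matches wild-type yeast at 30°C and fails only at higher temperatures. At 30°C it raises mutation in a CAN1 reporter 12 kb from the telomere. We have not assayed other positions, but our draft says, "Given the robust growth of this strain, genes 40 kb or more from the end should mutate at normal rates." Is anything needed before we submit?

Remove that sentence until you have tested it. Spot tests reflect most cells, whereas a minority with hypermutable single-stranded tracts exceeding 70 kb can dominate mutation counts. Your starting expectation should be about fourfold more mutation at 50 kb, reaching baseline around 90 kb.

Move CAN1 to roughly 50, 70 and 100 kb in both backgrounds. Grow at least twelve cultures each at 30°C, with more for 70 kb, select at 23°C, and compare median rates. Report your own boundary, because my estimate is grounded in only one allele and arm.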